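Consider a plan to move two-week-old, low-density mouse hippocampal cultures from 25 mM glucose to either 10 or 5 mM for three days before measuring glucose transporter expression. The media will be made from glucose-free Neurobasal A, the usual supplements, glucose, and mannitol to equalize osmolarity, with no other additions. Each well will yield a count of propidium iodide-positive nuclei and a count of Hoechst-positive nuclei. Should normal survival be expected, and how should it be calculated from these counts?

Begin with how the counts arise. Hoechst enters both living and dead cells, so its count, N, represents all nuclei present. Propidium iodide enters cells with damaged membranes, so its count, D, represents the dead ones. The dead fraction is therefore f = D/N.

Some cells die in any culture, and this background varies among preparations. A treated well contains that background plus any death caused by the treatment. Subtracting the value for sister wells gives the quantity of interest:

Excess death = f(reduced glucose) − f(25 mM glucose).

Next, ask what could make this difference positive. Osmolarity has been equalized, and handling can be made identical, which leaves the composition of the medium. If it contained 2-deoxyglucose (2DG), lowering the sugars would need special care. At a fixed 1:2 ratio of glucose to 2DG, death in these cultures rises as both concentrations fall, and tolerance of low glucose alone does not show that the mixture is safe.

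These media contain no 2DG. The relevant knowledge is thus the response to glucose reduction by itself, which causes no clear extra death over four days at levels down to 2 mM, although a small effect is not ruled out. Three days at 10 or 5 mM lies inside that range. The expected excess is close to zero, and the ordinary comparison is sufficient.

1. Divide each preparation among 25, 10 and 5 mM glucose, giving all wells the same medium change.
2. After three days, stain the wells and count fields chosen without knowledge of treatment.
3. Calculate D/N for each well and average within each condition and preparation.
4. Subtract that preparation's 25 mM value.
5. Report the mean difference and its uncertainty across independent preparations.

Go ahead with both glucose levels, expecting normal survival, and measure transporter expression as planned.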